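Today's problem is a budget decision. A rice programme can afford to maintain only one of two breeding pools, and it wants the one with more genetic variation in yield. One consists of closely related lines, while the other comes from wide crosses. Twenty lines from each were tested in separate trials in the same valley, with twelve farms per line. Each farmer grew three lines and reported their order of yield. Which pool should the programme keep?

It is tempting to estimate two genetic standard deviations, or SDs, and take the larger. But the more variable pool is liable to lose more of its spread in the analysis. Its top lines hardly ever lose, and its bottom lines hardly ever win. Their scores carry huge variances and receive almost no weight. A real advantage can therefore look too small to matter.

So begin with replication. Where genetic SD is less than double the residual SD, some thirty farms per line usually serve. Where it is double or more, even a hundred may be too few. Twelve should make you cautious.

For each pool, first fit a Thurstonian model, with normal errors of variance one and a reference line at zero. This gives means, m, in residual SD units, so our comparison assumes similar residual variation in both trials.

Second, invert the observed information matrix, and turn the covariances into quasi-variances, q, by minimizing the sum over all pairs of [log(qi + qj) − log Var(mi − mj)]².

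Third, draw q against m. A shallow bowl is ordinary, but towering sides warn you that spread is being lost. Note any line that always wins or always loses. It has no finite estimate, and throwing it out just cuts off the tail by hand.

Fourth, use REML to fit mj = intercept + gj + ej, with weights 1/q and random line effects g. Their SD is what we are comparing. For Cullis heritability, take 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise differences, and distrust values below about 0.25.

Finally, simulate both trials, going well above your estimated SDs. Turn the yields into ranks, repeat both stages, and note bias and failed fits. Our thresholds come from idealized simulations and lack field confirmation at large ratios, so there is no standard multiplier to apply. If very different true SDs give similar estimates, add farms before abandoning either pool.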